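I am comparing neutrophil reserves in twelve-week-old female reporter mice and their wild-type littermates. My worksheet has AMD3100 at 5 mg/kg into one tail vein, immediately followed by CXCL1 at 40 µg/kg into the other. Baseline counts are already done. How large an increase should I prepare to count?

Replace "immediately" with a 20-minute wait, keeping AMD3100 first. Arriving together, these doses can be rapidly lethal, even to your wild-type littermates, while spacing them this way has been tolerated. Prepare for 10 to 14 times baseline, a roughly additive response that at most about doubles what either drug achieves alone.

Evidence of the hazard is scant and other labs' findings are mixed, so check the revised timing on a few of your mice first. Agree on humane endpoints, watch continuously after CXCL1, and stop if they show distress.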